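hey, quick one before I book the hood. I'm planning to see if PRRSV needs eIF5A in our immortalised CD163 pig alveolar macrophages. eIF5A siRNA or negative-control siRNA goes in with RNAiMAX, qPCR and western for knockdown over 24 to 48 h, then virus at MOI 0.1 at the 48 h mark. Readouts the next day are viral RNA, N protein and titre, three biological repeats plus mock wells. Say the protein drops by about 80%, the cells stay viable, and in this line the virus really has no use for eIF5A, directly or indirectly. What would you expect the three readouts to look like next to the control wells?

If the virus has no direct or indirect use for eIF5A and the cells stay viable, removing 80% of the protein gives replication no reason to change. Any difference would have to come from something else the transfection does.

One possibility is an antiviral response, since macrophages can sense lipid-delivered RNA and PRRSV is sensitive to interferon. However, the control wells receive the same lipid and a comparable duplex, so shared stimulation cancels out. A sequence-specific effect, through immune stimulation or accidental silencing of something such as CD163, would not cancel. To mislead, though, it would need to shift infection by roughly twofold or more. Standard short duplexes at low nanomolar doses usually cause modest off-target changes, and nothing here suggests an unusually active sequence.

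All three readouts should therefore look like the infected negative-control wells. Viral RNA should be near 100% of control, roughly within a PCR cycle, N protein should be similar, and titres should agree within ordinary assay scatter, roughly 0.3 to 0.5 log, with no consistent direction across repeats. Uninfected mock wells should be negative for all three, while the eIF5A qPCR and western still show clear knockdown.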